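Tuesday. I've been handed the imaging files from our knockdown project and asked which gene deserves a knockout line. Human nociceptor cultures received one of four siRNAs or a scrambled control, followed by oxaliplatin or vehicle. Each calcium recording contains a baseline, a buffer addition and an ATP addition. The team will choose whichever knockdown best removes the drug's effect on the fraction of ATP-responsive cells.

These traces come from squirting liquid onto neurons, so each addition delivers a push as well as a chemical. After oxaliplatin, some cells may respond to the push alone. My negative control would then contain real signals, and its mean + 3 SD could climb past genuine ATP responses. The most excitable wells might score lowest, and I could recommend the wrong gene.

I still want thresholds that follow local noise, but they need an upper bound. Before looking at knockdown effects, I'll pool buffer ΔF from scrambled, vehicle-treated wells and fix C above that noise, below convincing ATP peaks. Each well then gets the smaller of C and its own buffer mean + 3 SD. ATP responses above that value count.

I'll also tabulate the fraction exceeding C after buffer, since a knockdown might change mechanical sensitivity alone. Before naming a gene, I'll vary C and repeat the comparison in buffer-negative cells, although that subset is selected. If noise and real peaks overlap heavily, I can't use this rule.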